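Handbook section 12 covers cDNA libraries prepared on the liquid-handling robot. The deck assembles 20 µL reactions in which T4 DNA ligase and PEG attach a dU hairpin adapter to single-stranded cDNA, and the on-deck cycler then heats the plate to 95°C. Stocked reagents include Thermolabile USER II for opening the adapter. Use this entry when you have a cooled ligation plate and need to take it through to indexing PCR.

1. Confirm that the adapter's dU lies in the paired stem, because loop positions are cut less well.
2. Program a pause, and never dispense USER II into the ligation plate. Expect only about a tenth of ligated molecules to open in that mixture, however well free adapter cuts in ligation buffer.
3. Top up each well to 50 µL with water, transfer to silica columns that retain short single strands, and elute in 16 µL of water. This matters most, since a loss of around a tenth lets most of the remainder be cleaved.
4. Dispense 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), and hold at 37°C for 15 minutes. Extra enzyme is not a proven replacement for step 3.
5. Repeat the column cleanup, because cut adapter fragments could form dimers with primers.
6. Retitrate PCR cycles, since more template is now available.

These expectations rest on model oligonucleotides. Before adopting a plate-format cleanup, check its recovery and subsequent cleavage with a ligated, heated cDNA mimic.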